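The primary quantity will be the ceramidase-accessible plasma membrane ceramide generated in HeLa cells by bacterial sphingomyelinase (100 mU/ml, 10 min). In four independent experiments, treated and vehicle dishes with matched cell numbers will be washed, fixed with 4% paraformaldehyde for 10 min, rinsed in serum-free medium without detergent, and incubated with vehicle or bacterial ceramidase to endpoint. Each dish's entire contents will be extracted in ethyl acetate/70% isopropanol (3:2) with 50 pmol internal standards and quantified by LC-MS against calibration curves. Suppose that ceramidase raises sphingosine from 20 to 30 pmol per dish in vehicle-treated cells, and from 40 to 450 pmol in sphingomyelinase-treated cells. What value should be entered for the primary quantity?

Let's follow the lipid. Sphingomyelinase converts outer-leaflet sphingomyelin to ceramide, which is too hydrophobic to leave in our washes. Some may move inward, but we have defined our quantity as the accessible pool.

Could fixation remove or alter it? Formaldehyde reacts mainly with free amines, whereas ceramide's nitrogen is an amide, and sphingomyelin adds only a quaternary ammonium. With no detergent or solvent present, we expect both to stay put.

Ceramidase then releases one sphingosine per ceramide. Sphingosine does have a free amine, so leftover fixative could consume it, but we have rinsed with medium whose amino acids scavenge residual aldehyde. Living cells could phosphorylate or reacylate it, but fixation largely stops those energy-dependent routes. Neither loss should be substantial. Any sphingosine entering the medium is still collected because we extract the entire dish, and the internal standards correct for extraction recovery.

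Now we subtract the sphingosine present without ceramidase. Treated cells give 450 − 40 = 410 pmol of accessible ceramide, and vehicle cells give 30 − 20 = 10 pmol. We enter the difference, 400 pmol per dish, as the ceramidase-accessible plasma membrane ceramide generated by sphingomyelinase.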